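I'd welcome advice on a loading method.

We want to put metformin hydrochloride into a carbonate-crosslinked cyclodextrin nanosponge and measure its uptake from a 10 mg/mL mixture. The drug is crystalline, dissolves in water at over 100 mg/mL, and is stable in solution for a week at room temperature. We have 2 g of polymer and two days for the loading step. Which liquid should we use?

Decomposition during a long soak is the usual worry, but two days is well within your stability window. With any insoluble carrier, I also ask whether the liquid can deliver enough guest, since probably only dissolved molecules get inside. That is the likely reason why a barely water-soluble drug can load far better into these networks from ethanol, despite weaker cavity binding.

Such a shortage requires drug that stays undissolved, and yours will dissolve completely, at less than a tenth of its solubility. Ethanol has no supply problem to fix, so use water. Dissolve the metformin at 10 mg/mL, stir with the polymer for two days, collect and dry the particles, and assay their drug content.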